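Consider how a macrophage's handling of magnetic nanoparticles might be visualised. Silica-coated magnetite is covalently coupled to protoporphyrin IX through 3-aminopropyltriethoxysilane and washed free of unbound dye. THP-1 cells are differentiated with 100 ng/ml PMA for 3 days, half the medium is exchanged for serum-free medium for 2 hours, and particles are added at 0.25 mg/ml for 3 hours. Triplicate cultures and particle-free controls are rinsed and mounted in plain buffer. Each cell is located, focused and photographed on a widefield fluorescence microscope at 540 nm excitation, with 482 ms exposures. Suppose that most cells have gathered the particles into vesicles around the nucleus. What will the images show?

Particle supply is unlikely to be limiting, since 0.25 mg/ml is a heavy dose and uptake is given. Magnetite can absorb light and quench nearby dye, although the silica spacer reduces quenching. The tighter limit is how long the porphyrin survives illumination.

As rough estimates, a widefield intensity of 1–10 W/cm² at 540 nm and an absorption cross-section of 4 × 10⁻¹⁷ cm² give 100–1,000 excitations per molecule per second. Protoporphyrin IX efficiently generates singlet oxygen, which attacks the dye itself. If roughly one excitation in a thousand destroys it, fluorescence decays over about 1–10 seconds. Locating and focusing a cell takes perhaps 10–30 seconds, all before the 482 ms exposure. Plain buffer offers no protection, and washing has left no free dye to replace bleached molecules.

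The photographs will therefore probably show faint or nearly absent red signal, often approaching the particle-free controls, despite the loaded vesicles. Perinuclear spots may appear on first illumination and fade within seconds. To record them, focus in dim transmitted light, capture the first exposure of a fresh field, and reduce excitation. Fixed cells can be mounted with an antifade or a thiol such as β-mercaptoethanol. Brightfield or Prussian blue staining can confirm the particles' location.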